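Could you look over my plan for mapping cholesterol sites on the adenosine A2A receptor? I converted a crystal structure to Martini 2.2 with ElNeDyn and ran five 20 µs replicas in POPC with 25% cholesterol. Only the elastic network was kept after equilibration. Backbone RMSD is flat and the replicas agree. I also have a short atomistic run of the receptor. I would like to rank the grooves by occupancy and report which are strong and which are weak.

Before ranking, check that the side chains lining each groove still point where they do in the crystal. ElNeDyn connects backbone beads, so a bulky residue can swing from the core into the membrane and considerably change cholesterol binding. Backbone RMSD will miss this, and all five replicas can share the error.

1. List the bulky residues, especially aromatics, in and beside each groove. Include sites seen in related receptors.

2. Map the crystal structure to beads. For each residue, record a distance x from its outermost bead to a core backbone bead. Call this reference value x₀.

3. Track x through your replicas, which can serve as the pilot. Flag residues that leave x₀ and stay exposed to lipid.

4. Treat a flip as artificial if experimental structures and your atomistic run consistently keep the residue inward. Leave alone residues that stay put or are also mobile atomistically.

5. Compute occupancy separately for native and flipped frames. The total is p = f·p_native + (1 − f)·p_flipped, where f is the native fraction. A flip can block a site or create contacts, so measure the direction. Rerun if an artificial flip changes occupancy or native frames are too scarce to tell.

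6. For the rerun, apply V = ½k(x − x₀)² to the offending residues only. An internal distance lets the receptor tilt and diffuse. Start with k ≈ RT/σ², where σ is the atomistic standard deviation of x. At 310 K, σ = 0.05 nm gives about 1000 kJ/mol/nm². Tune k to match orientation, never occupancy.

7. Restart from the correct orientation, and keep the restraint on through equilibration and all of production.

8. Confirm that x matches the reference, report occupancies with and without the restraint, and check that distant sites barely change.

The evidence for this artifact comes from one residue position in one transporter family, so your receptor may be unaffected. A weak groove with an intact lining may really be weak.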